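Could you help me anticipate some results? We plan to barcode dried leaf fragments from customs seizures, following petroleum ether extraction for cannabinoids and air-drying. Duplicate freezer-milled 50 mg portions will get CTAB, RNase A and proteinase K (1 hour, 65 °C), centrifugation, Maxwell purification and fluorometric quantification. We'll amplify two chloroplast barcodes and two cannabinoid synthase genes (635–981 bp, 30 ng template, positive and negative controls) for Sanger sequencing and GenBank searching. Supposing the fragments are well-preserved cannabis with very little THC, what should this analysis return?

Barcoding reads DNA held inside the leaf cells, so it works however little THC the resin contains. Could the earlier extraction have taken the DNA too? That would require a solvent that dissolves or attacks it, and petroleum ether is nonpolar and unreactive. The highly charged DNA stays in the tissue, and the solvent evaporates on drying.

Each 50 mg portion should therefore give ample template, roughly hundreds of nanograms to a few micrograms, intact enough for 635–981 bp products. Both chloroplast barcodes should match Cannabis sativa at about 99–100%, with hop scoring lower. Duplicates should agree, positive controls should amplify, and negatives should stay blank.

The synthase reads should also match Cannabis. If this is CBD-type hemp, expect a functional CBDA synthase sequence, while general THCA synthase primers will usually recover closely related or inactive copies. Primers specific to the active drug-type gene may give no band. The fragments will be identified as Cannabis sativa despite their low THC content.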